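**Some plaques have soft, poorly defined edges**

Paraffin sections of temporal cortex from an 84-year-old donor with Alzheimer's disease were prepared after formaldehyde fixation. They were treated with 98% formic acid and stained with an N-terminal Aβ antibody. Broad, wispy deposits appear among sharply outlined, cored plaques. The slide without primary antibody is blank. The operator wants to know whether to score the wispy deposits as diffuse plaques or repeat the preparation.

Artificial diffuseness is a concern in APP knock-in mouse brain, where paraformaldehyde fixation followed by formic acid can blur plaques and leave Aβ38 hazy or invisible. That tissue calls for Bouin's or Davidson's fluid and a comparison of fixatives before shape is interpreted.

These sections come from a human donor. Human plaques tolerate routine formaldehyde fixation and formic acid retrieval, and a mixture of diffuse and cored deposits is expected in Alzheimer's disease cortex. There is no reason to change fixative or request new tissue.

Go ahead and score the slides with your normal criteria. Count wispy deposits without a compact centre as diffuse plaques, and record cored plaques separately. Keep the imaging settings and sampling scheme consistent across fields, and exclude folds, tears and vessel-associated staining from the plaque counts. The blank control already argues against autofluorescence or secondary antibody background. If a particular core is ambiguous, examine an adjacent section with thioflavin S, leaving out the formic acid. Report the diffuse deposits as part of this donor's pathology.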